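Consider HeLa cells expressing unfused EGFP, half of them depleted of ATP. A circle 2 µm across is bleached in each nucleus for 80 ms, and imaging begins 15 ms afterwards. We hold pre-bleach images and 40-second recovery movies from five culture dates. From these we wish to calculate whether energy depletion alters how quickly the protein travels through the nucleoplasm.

The bleach far outlasts a fast molecule's stay in the spot. With radius w, escape takes roughly w²/4D, which is 5 ms at 50 µm²/s but 250 ms at 1 µm²/s. Any slow molecules therefore receive larger doses and recover late, so a few percent can depress a one-component D although the fast D is constant.

Each pool changes through diffusion and bleaching at rate k, giving

∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ.

The nuclear outline supplies a no-flux boundary. Images show only c₁ + c₂, so the first post-bleach frame cannot initialise both pools. Start before bleaching, with uniform values 1 − f and f, where f is the slow fraction. Simulate bleach and delay, adjust k to match that frame, and normalise the summed spot signal like the measurements.

Because laboratories differ on whether the pool exists, fit each condition with f = 0 first. Retain a free f only if it eliminates reproducible structure in your averaged residuals. Finally, compare fast D and f separately, resampling culture dates for confidence intervals.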